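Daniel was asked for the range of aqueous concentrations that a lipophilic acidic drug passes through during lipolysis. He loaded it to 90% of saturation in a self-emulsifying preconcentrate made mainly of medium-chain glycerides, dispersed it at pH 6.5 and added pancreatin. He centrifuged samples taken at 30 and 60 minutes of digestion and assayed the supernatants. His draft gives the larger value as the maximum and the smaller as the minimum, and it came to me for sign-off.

I could not sign this off, because both extremes probably occurred before Daniel's first sample. Such formulations can be almost entirely aqueous while dispersed, since a benchtop centrifuge leaves the fine droplets suspended. Adding enzyme can quickly send most of the drug into a dense oil and some solid. A partial recovery follows, and his two values may describe only that stage. Relabelling them would not help.

I asked him to repeat the run with one sample immediately before pancreatin and another about 5 minutes into digestion, quenched with lipase inhibitor on collection. Because that timing comes from a single acid and its salts, adding 10, 15, 30 and 60 minutes would check it for his drug.

He should spin every tube under the same conditions and keep his tip away from the drug-rich oil just above the pellet. Each supernatant should be expressed as a percentage of the uncentrifuged total, corrected for enzyme and titrant volumes. I expect the pre-enzyme value to approach 100% and the early value to be much lower.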